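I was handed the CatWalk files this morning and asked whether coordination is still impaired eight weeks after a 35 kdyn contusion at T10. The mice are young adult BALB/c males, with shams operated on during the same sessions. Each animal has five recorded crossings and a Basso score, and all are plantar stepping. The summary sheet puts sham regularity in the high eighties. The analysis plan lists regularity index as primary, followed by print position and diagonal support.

Before I start, does regularity have room to fall? It can fail as a readout when uninjured animals already step irregularly. That happens in A/J mice, whose healthy regularity can be around 50% and whose paw placement also looks abnormal. With them I would lead with girdle support, followed by four-paw support.

These mice are BALB/c, though, and their shams are in the high eighties. That is an ordinary baseline for the strain and leaves plenty of room to see a loss of coordination. I will follow the plan as written.

First, I will keep uninterrupted crossings, applying the same rule to both groups and making sure that each mouse retains at least three. All the animals place the soles of their paws, so they are eligible for gait analysis.

Second, I will check the paw labels and export the three planned measures. Regularity index is 100 × 4 × the number of normal step patterns / total paw placements. I will average crossings within each mouse, because the mouse is the experimental unit.

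Third, I will compare injured mice with their concurrent shams using a two-sided test, and report the regularity difference with its confidence interval. Print position and diagonal support will follow as secondary outcomes.

Fourth, I will fit the comparisons again with walking speed included. I want to know whether any difference remains once pace is accounted for, particularly for diagonal support.

Finally, I will read the results beside the Basso scores. If gait shows nothing while an open-field deficit persists, I will not call that full recovery. If regularity is lower in the injured group, I can give it the usual interpretation of a lasting coordination deficit.

Nothing here calls for a different primary outcome, so I can begin checking the runs.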